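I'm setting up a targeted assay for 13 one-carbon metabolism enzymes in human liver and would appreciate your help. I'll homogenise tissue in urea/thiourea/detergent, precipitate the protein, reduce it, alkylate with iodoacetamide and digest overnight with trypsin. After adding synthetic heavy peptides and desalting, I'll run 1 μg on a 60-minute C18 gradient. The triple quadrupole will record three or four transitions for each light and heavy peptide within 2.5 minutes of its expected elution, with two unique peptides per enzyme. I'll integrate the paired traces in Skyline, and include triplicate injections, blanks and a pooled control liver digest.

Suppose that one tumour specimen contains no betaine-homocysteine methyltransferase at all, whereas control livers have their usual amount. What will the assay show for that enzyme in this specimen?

A triple quadrupole selects each peptide first by precursor mass and then by fragment mass. The heavy standard elutes with its natural counterpart and fragments in the same proportions, so it shows exactly where a real light peak must fall and what it must look like.

A liver digest will put some noise and occasional unrelated peaks into a five-minute window. To pass as this enzyme, however, they would have to match the standard's retention time, peak shape and relative intensities across three or four transitions, and do so for both peptides. That is very unlikely.

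The tumour will therefore show normal heavy peaks for both betaine-homocysteine methyltransferase peptides, with no matching light peaks in any of the three injections. Control livers, where the enzyme is abundant, will show strong co-eluting pairs. Skyline may still integrate the baseline beneath the standard and return a tiny, non-zero light-to-heavy ratio. Report the enzyme as not detected, below the assay's detection limit, with the heavy peaks confirming that the measurement worked.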